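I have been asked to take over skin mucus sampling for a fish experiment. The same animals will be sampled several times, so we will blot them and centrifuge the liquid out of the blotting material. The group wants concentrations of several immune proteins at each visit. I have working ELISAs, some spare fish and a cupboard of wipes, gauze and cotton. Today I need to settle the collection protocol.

If I just picked one material, I could report a protein as scarce when it had stayed in the pad. Absorbents retain proteins selectively, and consistency only repeats the loss. I will scrape mucus from spare fish and split each sample among filter tubes holding each material, plus one holding none. After spinning, I will assay every target, with matched aliquots on one plate. Recovery is 100 × absorbent concentration / control concentration. Each protein gets a material that recovers it well across weak and strong samples, even if I need several.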